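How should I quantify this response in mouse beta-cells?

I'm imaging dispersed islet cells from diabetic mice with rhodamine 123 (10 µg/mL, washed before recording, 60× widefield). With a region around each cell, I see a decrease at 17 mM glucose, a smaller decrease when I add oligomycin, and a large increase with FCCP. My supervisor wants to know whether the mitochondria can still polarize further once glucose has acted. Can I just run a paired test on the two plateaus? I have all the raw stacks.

Measure the nuclei before you test anything. A paired test on your present traces could be highly significant even if the potential never moved.

At your loading, the useful signal is dye leaving the cytosol, while the quenched mitochondria are presumed to stay equally bright. Unfortunately, oligomycin can dim them. With at least nine-tenths of your light coming from mitochondria, a 5% dip there can rival a 50% dip in the cytosol. It would appear in every repeat, survive normalization, and leave your FCCP response looking healthy.

Here is what to do with your stacks:

1. Duplicate each one and high-pass filter the copy spatially. Pick a cutoff that preserves the mitochondrial threads but strips out the haze.
2. Generate a maximum-intensity projection of that copy over the whole recording. A single frame won't do, because mitochondria move.
3. Put your regions in the nuclear holes that remain, and skip cells without a clean one.
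4. Read those regions from the original images, subtract background, and normalize to baseline. You are now following cytosolic dye. Check that it goes up with FCCP.
5. Graph the result alongside the filtered mitochondrial intensity and the whole-cell intensity.

Then compare the nuclear plateaus. A further decrease there supports extra polarization. Flat nuclei with decreases in the other two signals point to dimming. In that case the potential may be near its maximum, but you can't infer that ATP synthesis was absent.

Don't assume the answer in advance. The artifact is known from insulinoma lines, and step 5 is how you find out whether your primary cells have it. Real oligomycin responses can occur, including in human type 2 diabetic beta-cells.

If you later compare against healthy mice, differences in mitochondrial content and resting potential will affect nuclear amplitudes, so back that comparison with calibrated, nonquenching TMRM.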